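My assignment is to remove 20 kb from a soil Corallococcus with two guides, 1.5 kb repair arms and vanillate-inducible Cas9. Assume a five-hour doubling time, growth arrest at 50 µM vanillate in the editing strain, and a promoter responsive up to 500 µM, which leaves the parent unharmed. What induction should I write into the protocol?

Staying within the growth limit would mean testing both guides at low drive, where modest ability can read as none. Reporter mouse lungs can stain blank despite mild inflammation, probably because the stain registers only strong responses. I might similarly write off a modest guide.

In Myxococcus, cells survive one generation far above the growth-arresting dose, and previously fruitless guides can then give deletions, probably through extra Cas9. Whether this relative behaves likewise needs testing.

I'll specify uninduced growth, a wash, five hours at 125, 250 or 400 µM, and recovery on vanillate-free plates. After comparing survival and confirmed deletions with uninduced and mildly induced cultures, I'll judge the guides at the most productive dose that leaves enough colonies.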